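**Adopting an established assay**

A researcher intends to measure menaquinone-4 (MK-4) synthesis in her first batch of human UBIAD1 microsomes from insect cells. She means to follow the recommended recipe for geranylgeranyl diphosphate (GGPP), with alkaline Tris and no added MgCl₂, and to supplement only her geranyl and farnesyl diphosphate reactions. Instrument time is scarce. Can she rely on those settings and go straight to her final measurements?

A hurried result could present a poorly chosen buffer as a weak enzyme or a donor preference. Her settings are the right place to begin, since in these microsomes magnesium lowers MK-4 production from 100 nM GGPP and raises production from the shorter donors. However, laboratories do not all obtain the same response. Human UBIAD1 purified from yeast, desalted and given 10 µM GGPP is stimulated by both magnesium and sodium, and performs best at pH 7.0 and 31 °C. Purification might account for that, but host and assay conditions differ too.

She therefore needs one preliminary run. Each donor should be tested with 0, 0.1, 1, 10 and 30 mM added MgCl₂, and pH 7.0 should be set against pH 8.5. Any response to magnesium calls for an NaCl control of equal ionic strength, which reveals whether ordinary salt does the same.

For the final measurements, she should drop the supplement where it hurts and keep it where it helps, include a comparison in one common buffer, and state the magnesium alongside each result.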